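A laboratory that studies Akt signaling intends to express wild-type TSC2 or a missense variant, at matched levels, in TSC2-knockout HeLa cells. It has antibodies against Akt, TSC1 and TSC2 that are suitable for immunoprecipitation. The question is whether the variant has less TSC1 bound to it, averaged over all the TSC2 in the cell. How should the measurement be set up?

Begin with the quantity wanted, which is TSC1 bound to TSC2, divided by total TSC2. An antibody that recognizes both forms of TSC2 equally samples that whole population. The TSC2 band in its eluate supplies the denominator, and the accompanying TSC1 band supplies the numerator.

It follows that relative binding equals TSC1/TSC2 for the variant divided by TSC1/TSC2 for wild type, after background subtraction. A value reproducibly below one means that the variant retains less TSC1.

The reasoning would differ for a question about complexes attached to Akt. There, subunit baits can overlook a real shift, as they do when CBAP is deleted from Jurkat cells, and the kinase is the better handle. This laboratory, however, wants the cell-wide average. Akt recovers only a minor fraction of TSC, and that fraction need not represent the rest.

Therefore precipitate TSC2 using an antibody whose epitope lies away from the substitution, include IgG, blot both subunits within the linear range, and report the normalized ratio.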